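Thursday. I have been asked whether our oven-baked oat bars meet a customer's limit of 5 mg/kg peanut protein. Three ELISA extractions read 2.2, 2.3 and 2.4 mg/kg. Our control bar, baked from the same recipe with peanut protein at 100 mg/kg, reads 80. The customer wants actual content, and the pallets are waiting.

Dividing by 0.80 gives 2.9, but that assumes recovery holds at trace levels. For baked egg it can roughly halve, even with tight replicates. Evidence is thin, so I must check peanut myself. These bars fail if recovery is below 2.3/5, or 46%, so I'll hold them. I'll bake a blank and references containing 2.5, 5, 10 and 25 mg/kg of finished bar, extract them alongside the samples and interpolate between neighbouring readings. I'll release only if the bars read below an independently baked 5 mg/kg reference by more than the measurement uncertainty.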